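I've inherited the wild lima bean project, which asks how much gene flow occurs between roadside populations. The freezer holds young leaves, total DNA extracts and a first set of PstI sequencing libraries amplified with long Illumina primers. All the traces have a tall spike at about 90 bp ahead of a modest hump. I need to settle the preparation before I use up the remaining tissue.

Leaf extracts contain many mitochondrial genome copies, which these primers apparently misprime on in common bean. I therefore can't assume dimer, though that explanation is unconfirmed for lima bean.

I'll compare total, mitochondrial, chloroplast, nuclear and lambda DNA, plus water. If only the first two spike, I'll lyse organelles in buffer containing 0.5% Triton X-100, spin for 10 minutes at 200 g and extract the pelleted nuclei. If my primers tolerate it, I'll discourage partial pairing with roughly 24 cycles of 95°C then 72°C, holding each for 20 seconds. I'll judge success before gel selection hides the spike.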